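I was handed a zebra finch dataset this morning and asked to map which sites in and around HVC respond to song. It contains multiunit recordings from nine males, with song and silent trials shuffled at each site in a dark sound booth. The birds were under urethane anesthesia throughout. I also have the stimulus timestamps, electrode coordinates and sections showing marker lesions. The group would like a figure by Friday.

The essential step is to compare firing during song with firing during silence at each site, so I should settle whether that difference means what we want it to mean.

It can mislead when the birds are awake and free to move. Playback sets many finches hopping, even in the dark, and movement activates tissue right beside the song nuclei. In a ZENK map from such birds, the area lateral to HVC could pass for auditory. I would then need movement counts to decide inclusion, and extra birds to replace the movers. These males were anesthetized, though, so song could not send them hopping. I have no movers to separate and no reason to enlarge the sample on that account. The ordinary comparison is right.

First, I will align the recordings to the timestamps and remove trials with electrical artifacts, using the same rule for both trial types.

Second, I will detect spikes with one threshold per site and calculate rates in equally long song and silent windows. Response strength is the mean song rate minus the mean silent rate. Because trial order was shuffled, slow drift should affect both about equally.

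Third, I will test each site by permuting its trial labels, and control the false discovery rate across sites.

Fourth, I will locate the sites from the lesions and coordinates. HVC, its shelf and the tissue lateral to it lie close together, so I will keep them separate and flag uncertain placements.

Fifth, I will average by region within each male before summarizing across males, since I have nine independent animals however many sites were sampled.

Finally, I will plot response strength on the anatomical outline and mark reliably driven sites as song-responsive. The legend will state that the map was obtained under urethane, because responses can differ in waking birds. I can start on the alignment today.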